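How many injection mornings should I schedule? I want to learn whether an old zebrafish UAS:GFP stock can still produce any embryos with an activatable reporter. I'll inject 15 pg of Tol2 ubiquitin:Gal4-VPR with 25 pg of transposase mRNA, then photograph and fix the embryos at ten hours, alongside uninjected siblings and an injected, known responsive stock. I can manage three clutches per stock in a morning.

Broad, lasting expression of a strong activator can upset a schedule by killing animals before they are scored. Your mix would leave essentially no larvae by day five, through an unknown mechanism, and anyone needing those larvae should use the better-tolerated QF-VPR with its own reporter.

To mislead you, though, the losses would have to come before your answer. Gal4-VPR activates reporters within hours, and your embryos will be fixed the day they're injected. A green embryo shows that the reporter responds, whatever its later fate would have been.

Keep your driver and dose, and schedule one morning, with imaging that evening.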